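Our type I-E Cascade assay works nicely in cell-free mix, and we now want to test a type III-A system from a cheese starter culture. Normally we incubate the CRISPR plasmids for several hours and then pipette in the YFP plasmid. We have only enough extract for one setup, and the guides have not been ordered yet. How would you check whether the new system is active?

Put all the plasmids, including YFP, into the mix at time zero. The advance incubation that improves your Cascade results can wipe out Csm repression. Order several guides complementary to the start of the YFP transcript, because a downstream site may miss real activity.

After 16 hours at 29°C, subtract mix-only background and divide targeting by nontargeting fluorescence. Ratios reproducibly below one indicate repression, whereas a negative settles nothing.

These defaults have been little tested. When you have more extract, compare both timings using a successful guide and separate nontargeting controls.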